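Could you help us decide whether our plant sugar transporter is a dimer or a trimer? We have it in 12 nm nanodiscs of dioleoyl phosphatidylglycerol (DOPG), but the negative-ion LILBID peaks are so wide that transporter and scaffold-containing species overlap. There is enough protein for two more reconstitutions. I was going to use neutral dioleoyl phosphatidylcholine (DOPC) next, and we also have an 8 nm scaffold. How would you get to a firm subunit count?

Spend the first reconstitution on dimyristoyl PG (DMPG). Your assignment depends on shedding lipid, and DOPC is unlikely to help. Anionic and hydrogen-bonding headgroups do not make more lipid stick to the scaffold, so dioleoyl PC, PG and phosphatidylserine behave alike. PC remains high with short chains too, whereas DMPG should cut the load by nearly half.

Start with empty DMPG discs in both sizes and a DOPG control, which costs no transporter. The small scaffold should shed a few extra lipids. Confirm uniformity by size exclusion, then measure in 50 mM ammonium acetate near pH 7, at one laser energy that releases monomers with resolved adducts. Compare (monomer width − bare scaffold width) / lipid mass, taking full widths at half maximum in daltons.

Reconstitute into the disc with the narrowest peaks that could still accommodate a trimer. Match the peaks to sums of transporter, scaffold and residual lipid masses.

This guidance comes from empty discs, and your transporter may bind particular lipids itself. Confirm its activity in DMPG, since lipids can alter oligomerisation, and use the remaining protein for a repeat.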